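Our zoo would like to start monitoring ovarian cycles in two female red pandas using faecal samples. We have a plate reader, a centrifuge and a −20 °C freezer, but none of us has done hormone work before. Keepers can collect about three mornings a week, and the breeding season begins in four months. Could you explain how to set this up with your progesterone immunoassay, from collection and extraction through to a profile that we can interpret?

I don't supply an assay, but I'd use one that recognises progesterone metabolites, since faeces contain little intact hormone. Arbor Assays sells suitable candidates. Ask a zoo endocrine lab which antibody has worked in red pandas, and consider sending them samples if validation stalls.

Start collecting now to establish baselines. Freeze fresh, urine-free droppings promptly, labelled by animal and date. If the females share space, feed one a marker such as food colouring.

Mix each sample, remove bamboo fragments, and shake 0.5 g in 5 mL of 80% methanol for 30 minutes. Spin at about 2,500 g for 15 minutes and freeze the supernatant tightly capped. You'll need pipettes, a balance, a shaker and ventilation. Dry samples first if their moisture varies widely.

Check that serial dilutions of pooled extract parallel the standard curve and that added standard recovers at 80 to 120%. Choose a dilution near 50% binding, within the kit's solvent limit. Run duplicates, with low and high pools on every plate.

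Multiply ng/mL by dilution and extract volume, divide by faecal mass, and plot ng/g against date alongside behaviour. Estimate each baseline by repeatedly excluding values above the mean plus two standard deviations. Three consecutive elevated samples suggest luteal activity. Red pandas are thought to be induced ovulators, so unmated females may stay flat, and progestagens cannot reliably distinguish pregnancy from pseudopregnancy.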